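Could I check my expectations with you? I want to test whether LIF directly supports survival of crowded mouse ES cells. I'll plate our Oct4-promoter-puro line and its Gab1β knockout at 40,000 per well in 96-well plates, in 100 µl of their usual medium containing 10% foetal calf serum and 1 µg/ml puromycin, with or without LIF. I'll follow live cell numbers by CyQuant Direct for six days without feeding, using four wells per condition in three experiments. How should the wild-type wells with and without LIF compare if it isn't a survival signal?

My first thought is that, without a survival effect, both sets of wells should grow and then decline together as the medium runs out. But that assumes everything else affects them equally, and the puromycin doesn't.

Resistance depends on the Oct4 promoter. With LIF, the cells stay largely undifferentiated and resistant. Without it, they begin differentiating, turn down that promoter and lose resistance, so the same 1 µg/ml becomes lethal. Could crowding and their own secreted LIF prevent this? They might delay it, but I wouldn't expect them to maintain Oct4 throughout six days in serum. CyQuant would then record a real loss of cells caused by selection.

Starvation will also be substantial at this density without feeding, and could shrink the late difference, but it won't cancel selective killing.

So even if LIF is not a survival signal, I expect similar counts for roughly two or three days, followed by fewer live cells without LIF. I would remove puromycin from all wells at plating, for both genotypes, and follow Oct4 and cell death alongside numbers, since differentiation also changes proliferation. Extra death appearing without puromycin and before Oct4 falls would be much better evidence of direct survival support.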